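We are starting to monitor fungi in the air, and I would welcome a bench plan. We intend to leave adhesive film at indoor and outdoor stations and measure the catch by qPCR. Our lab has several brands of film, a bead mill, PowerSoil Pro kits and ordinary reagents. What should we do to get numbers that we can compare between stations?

Build your plan around extracting the spores while they are still on the film. You can expect about the same DNA yield as from spores added by pipette. Removing them with ethanol or acetone and processing the evaporated liquid may leave nothing that amplifies.

Choose the film accordingly, because its glue has to survive the mill. Bio-Rad Microseal 'B' is suitable, while other brands need spiking and inspection for shed clumps.

Trim samples to 3 × 1 cm and join only the edges, leaving room for beads to strike the sticky face. Add each to a bead tube with 800 µL of lysis buffer. Mill three times for 45 seconds at 4.5 m/s, resting 15 seconds between runs. Chill on ice, repeat the set, chill again and complete the kit with an elution of about 36 µL.

Recovery is established for few fungi, so verify yours using equal spore doses with and without film, plus blanks. Extract several pieces per station to allow for patchiness. Choose a common exposure time by collecting pilot films weekly, since indoor catches may be much smaller.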